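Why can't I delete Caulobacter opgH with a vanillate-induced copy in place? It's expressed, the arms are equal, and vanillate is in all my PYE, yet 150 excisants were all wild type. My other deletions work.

My best bet is the PYE. Building an opgH depletion strain can fail in PYE yet work in M2G minimal medium, even though the finished strain grows normally in PYE with vanillate. The likely, though unproven, reason is PYE's low osmolarity, where cells most need periplasmic glucans. With 150 wild type excisants, more screening is unlikely to help.

Repeat the construction in M2G at every step, from recovery through sucrose selection and patching. Include fresh vanillate at 0.5 mM throughout, since Caulobacter consumes it and opgH remains essential in M2G. Allow three to five days per plating, and screen about 24 kanamycin-sensitive colonies. Score with primers outside the arms, because internal primers detect the second copy and make real deletions look wild type. If you used internal primers, retest your existing colonies first. Confirm that deletions need vanillate, and return to M2G whenever you add another construct.

If M2G also fails, I would consider these causes in order.

1. The expression level is wrong. The van promoter normally suffices for opgH, but your construct may make too little. Move the gene to the xylX locus and try both 0.03% and 0.3% xylose.

2. The protein is defective. A tag, a misannotated start codon or a cloning mutation could inactivate this membrane enzyme while leaving expression intact. Sequence the construct, compare its start with homologs, and use an untagged version.

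3. The deletion damages a neighbor. Removing an overlapping start, ribosome binding site or internal promoter causes a defect that opgH alone cannot rescue. Inspect the region and make a smaller in-frame deletion, keeping 20 to 30 codons at each end.

4. The integrant cannot readily resolve to a deletion. Equal arms can still recombine unequally, and arms containing much opgH sequence can target the ectopic copy. Confirm integration at the native locus by PCR, and counterselect one integrant from each arm.

The quickest way to separate these is to check the sequence and integrants, then repeat the excision in M2G with untagged opgH under its own promoter on a low-copy plasmid, alongside the xylose version. About 50 kanamycin-sensitive colonies each should do. If either yields deletions, the vanillate construct was the problem. If neither does, redesign the deletion.

If you only need depletion, fall back on CRISPRi or replacing the native promoter, checking for effects on downstream genes.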